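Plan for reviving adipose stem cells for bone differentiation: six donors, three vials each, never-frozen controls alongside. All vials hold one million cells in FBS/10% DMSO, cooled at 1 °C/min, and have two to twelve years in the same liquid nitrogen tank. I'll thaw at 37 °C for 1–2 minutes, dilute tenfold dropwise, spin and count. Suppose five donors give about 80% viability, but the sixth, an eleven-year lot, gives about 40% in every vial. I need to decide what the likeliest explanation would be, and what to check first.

The pattern I notice is that all three vials from one donor agree, while five other donors do well with the same thaw. A handling slip would tend to hit scattered vials, so I am looking for something this lot shares.

Could eleven years of storage be enough? At liquid nitrogen temperature, well below the glass transition at roughly −130 °C, chemistry and ice growth effectively stop, and background radiation damage is negligible over a decade. Age would have to halve survival in this lot while leaving the others level at 80%. The collection also spans up to twelve years, so an even older lot apparently did well. I would dismiss time itself.

Warming during storage is more credible, since one box can sit high in the rack or be left out during a transfer even within a shared tank. It would need a substantial or repeated excursion that spared the other lots. That is possible, but less likely than a difference on the day of freezing, such as overconfluent or harshly trypsinized cells, a long wait in warm DMSO, or a failed cooling run.

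I also wonder whether debris or residual red cells could distort the count. They would have to make up about half the counted objects, which is unlikely in expanded cultures, and a nuclear live/dead stain would settle it.

My best explanation is a lot-specific problem in the cells' condition or handling at freezing. I would first check that lot's records for pre-freeze viability, passage, time in DMSO and cooling, followed by its box position and transfer history. I would then check attachment at 24 hours and, if available, thaw another lot from that donor or one frozen the same day, to separate donor from batch. If the survivors grow normally, I would seed the differentiation by viable count and flag the lot.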